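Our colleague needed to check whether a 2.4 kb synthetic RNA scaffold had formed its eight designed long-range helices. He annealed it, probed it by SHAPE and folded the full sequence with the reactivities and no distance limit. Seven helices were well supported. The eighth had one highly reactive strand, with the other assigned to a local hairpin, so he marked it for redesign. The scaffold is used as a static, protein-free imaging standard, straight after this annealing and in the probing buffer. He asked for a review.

Dismissing a helix for a reactive strand and a local alternative deserves a second look when the aim is to discover biological function. A contact might then form transiently or with a protein's help, while staying open in most refolded molecules. SHAPE restraints could conceal it, which would justify testing candidates from a purely thermodynamic fold as well.

This scaffold, however, is used in exactly the state in which it was measured. Its job is to hold one shape in that buffer, with no protein or later rearrangement involved. The dominant refolded conformation is therefore the thing being judged, and a helix that is mostly open is a defect. Finding the eighth helix in a fold without SHAPE would show only that the energy model favors the design, and would not outweigh the measurement.

His analysis is appropriate, and he should go ahead. He can alter the eighth helix to weaken the competing hairpin, anneal the new version identically and probe it again, checking that both strands become unreactive and are predicted to pair with each other.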